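At a glance, I'd have taken newly red muscle fibres in a wounded zebrafish as proof that red precursor cells had survived an attempt to kill them and joined the repair. But existing fibres can redden briefly, probably by soaking up protein released from the dying cells.

I'd also have trusted a mitochondrial dye that kept a cell bright under long illumination. Yet dye lost from damaged mitochondria can keep fluorescing in the endoplasmic reticulum. Both readings assume that a label is still with its first owner.

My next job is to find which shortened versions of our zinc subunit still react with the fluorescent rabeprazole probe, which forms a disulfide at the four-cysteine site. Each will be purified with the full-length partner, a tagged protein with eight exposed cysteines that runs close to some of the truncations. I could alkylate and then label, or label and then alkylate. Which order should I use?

This label can change owners as well. The zinc site would be my leaking mitochondrion, and the partner's thiols my absorbent fibres, although here the transfer is by disulfide exchange. If I label first, a reactive truncation could fade enough to be scored negative, or I could mistake the partner's band for it.

So I'll alkylate first, with N-ethylmaleimide (NEM), and leave it in. Zinc-bound cysteines are mostly spared and remain able to catch the probe. Equal 10 µL volumes of 0.2 mg/mL protein and fresh 40 mM NEM get 10 minutes at room temperature, then 10 µL of 3 µM probe for 2.5 minutes, then non-reducing sample buffer. Truncation might make a site easier to alkylate, so before calling any construct unreactive I'll repeat it at 0, 1 and 10 mM NEM.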